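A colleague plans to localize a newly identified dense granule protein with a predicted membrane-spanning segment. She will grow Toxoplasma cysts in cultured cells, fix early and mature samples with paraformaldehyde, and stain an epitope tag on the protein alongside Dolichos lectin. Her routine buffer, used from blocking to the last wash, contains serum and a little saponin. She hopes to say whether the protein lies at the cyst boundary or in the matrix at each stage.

Using one detergent buffer throughout is conventional, but it can create the very change she is looking for. With the membrane protein GRA5, continuous saponin leaves young cysts outlined yet erases the outline in over half by day 10. Removal of the protein by detergent is a better candidate than reduced antibody binding, although either could account for it. GRA7 keeps its outline in mature cysts under the same treatment, so she needs to check how her own protein behaves.

I recommend these steps:

1. Prepare at least three coverslips each at days 3 and 10. Fix for 10 minutes in 4% paraformaldehyde and quench with 0.1 M glycine.
2. Expose the first to 0.01% saponin once, for 10 minutes, and exclude detergent from everything that follows. This is the essential addition, and it is the treatment that preserves peripheral GRA5.
3. Incubate the second in 0.01% saponin and the third in 0.2% Triton X-100, each with 3% fetal bovine serum, for 30 minutes at room temperature. Continue in those solutions during staining.
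4. Match the serum and microscope settings across treatments, and score boundary signal blind.
5. Examine young walls on the second and third coverslips, since the lectin will not stain them on the first. On that one, she could find cysts by transmitted light and verify them with a bradyzoite reporter.

Boundary signal that vanishes only under sustained detergent indicates an artifact. If it declines with age even after the short exposure, she should test for true movement with a fluorescent tag and no detergent.

Matrix puncta seen only after stronger treatment might be protein shifted during processing or an authentic pool that mild treatment fails to expose. An unlit interior on the first coverslip therefore cannot establish absence.

She should keep her routine buffer only at ages where the boundary signal survives it, and otherwise assign boundary localization from the short exposure, with a stronger treatment alongside.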